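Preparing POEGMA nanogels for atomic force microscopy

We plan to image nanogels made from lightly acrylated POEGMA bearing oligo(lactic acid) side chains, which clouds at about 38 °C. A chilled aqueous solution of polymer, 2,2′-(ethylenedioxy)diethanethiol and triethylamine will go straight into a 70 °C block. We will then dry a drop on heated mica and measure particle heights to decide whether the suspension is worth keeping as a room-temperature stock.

1. Dissolve polymer, dithiol and triethylamine together in tetrahydrofuran (THF) instead. Heating them in water alone produces particles that redissolve when cooled, which images of hot-dried material cannot reveal.
2. Add the solution dropwise to vigorously stirred water at 70 °C, because particles formed this way persist at room temperature. Keep the water salt-free to keep them small.
3. Maintain 70 °C for two hours, vented in a fume hood so that the THF escapes.
4. Compare hot, cooled and reheated suspensions by light scattering, since dried heights cannot demonstrate crosslinking. Image batches that swell reversibly while a dithiol-free control dissolves.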